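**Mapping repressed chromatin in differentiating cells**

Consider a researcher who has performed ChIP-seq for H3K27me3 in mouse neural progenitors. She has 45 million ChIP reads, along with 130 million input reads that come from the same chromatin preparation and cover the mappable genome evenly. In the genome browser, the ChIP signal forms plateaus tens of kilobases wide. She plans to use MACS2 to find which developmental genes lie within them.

An input can generate spurious calls when it is so thin or irregular that it underestimates background. For narrow transcription factor peaks, estimating background from the ChIP alone offers a useful check. Here, however, the input is deep and even, and the mark is broad. Without a control, MACS2 would take its background from the surrounding 10 kb of ChIP coverage, which inside a plateau is real signal. She should therefore supply the input as usual with `-c`, call domains with `--broad`, remove blacklisted regions and list the overlapping genes.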